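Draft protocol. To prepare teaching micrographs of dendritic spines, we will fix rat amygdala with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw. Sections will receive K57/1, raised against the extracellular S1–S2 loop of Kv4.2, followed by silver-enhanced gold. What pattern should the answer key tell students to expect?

Comments. The draft's only guide to the label's position is the sequence used for immunization. That records how an antibody was made, and may not predict where signal appears after processing. A key written from the loop's position would put particles outside the spine, and students who described them accurately would be marked wrong.

In aldehyde-fixed rodent amygdala, K57/1 specifically labels the cytoplasmic side. Nobody knows why, and the evidence covers only this antibody, so others need their own checks.

1. Draft the key with particles lining the inside of extrasynaptic membranes of somata, dendrites and spines.
2. Check your sections by scoring both sides of cleanly cross-sectioned membranes.
3. Process a C-terminal Kv4.2 antibody and knockout tissue alongside. Accept label that matches the first and vanishes in the second.
4. Mark the predicted epitope and the observed label separately in the key's diagram.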